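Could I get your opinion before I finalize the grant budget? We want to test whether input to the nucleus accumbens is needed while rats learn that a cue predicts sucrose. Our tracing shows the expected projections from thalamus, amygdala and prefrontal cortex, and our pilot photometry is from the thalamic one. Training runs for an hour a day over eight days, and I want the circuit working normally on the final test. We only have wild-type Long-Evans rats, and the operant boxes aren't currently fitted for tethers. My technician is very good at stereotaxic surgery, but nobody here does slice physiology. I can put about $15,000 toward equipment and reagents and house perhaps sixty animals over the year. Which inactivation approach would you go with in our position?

I would use hM4Di chemogenetics on the thalamic input, where you already have pilot data. It covers an hour-long session, needs no tethers and washes out before the test. Inject retrograde AAV-Cre bilaterally into the accumbens and Cre-dependent hM4Di-mCherry into the thalamic region you recorded from, presumably the paraventricular nucleus. Start with about 500 nL per site at roughly 5 × 10^12 vg/mL, and allow four to six weeks.

Give deschloroclozapine at 0.1 mg/kg intraperitoneally 15 to 20 minutes before each session. Cross hM4Di or mCherry alone with drug or vehicle, using twelve rats per group and leaving twelve for piloting and misses. Habituate them to injections, and test drug-free 48 to 72 hours after the last dose. Analyze the first test trials separately, before new learning occurs, and check sucrose consumption and locomotion to exclude performance effects.

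You can validate without slices by showing that the drug reduces Fos in labeled cells or, better, suppresses your photometry signal. As rough allowances, budget $3,000 for viruses, $1,500 for ligand, $3,500 for surgical supplies and $4,000 for histology and validation, leaving $3,000 in reserve. That assumes animals and housing are covered separately.

The main limitation is that these neurons send collaterals elsewhere, so your claim would concern accumbens-projecting neurons. If you need to implicate the terminals themselves, infuse the ligand through accumbens cannulas, accepting some tissue damage from eight infusions. Muscimol in the thalamus is a cheap fallback but loses projection specificity. Optogenetics is worth refitting the boxes for only if you need to separate the cue period from the reward period.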